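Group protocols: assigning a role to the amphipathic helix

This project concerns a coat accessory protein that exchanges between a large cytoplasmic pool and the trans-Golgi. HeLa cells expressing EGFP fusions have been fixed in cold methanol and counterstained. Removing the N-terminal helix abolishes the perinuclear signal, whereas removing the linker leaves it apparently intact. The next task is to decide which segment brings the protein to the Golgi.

1. Treat both appearances as inconclusive. Methanol may have erased the helix mutant's real localization. It may also have removed unbound linker mutant, leaving a small remnant that looks normal. One dispersed construct cannot vouch for another.
2. Prepare live dishes with similar, near-native expression and a separate red Golgi marker. This matters most, because intact cells retain the unbound protein.
3. Take unsaturated confocal images at 37°C that register faint cytoplasm, which can hold most of the signal.
4. Draw Golgi masks from the red channel with one threshold rule, so all constructs are judged alike.
5. Compute percent targeted as 100 × Golgi EGFP / whole-cell EGFP, using background-subtracted sums. Cover 20–30 cells per construct over independent transfections. Wild type and unfused EGFP provide the reference and the floor.
6. Compare each result with its methanol counterpart. Experience with fixation is mixed, and this protein may be unaffected.
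7. Test rescue with the endogenous protein inactivated, since a low share can still provide some function. Membrane pelleting cannot establish targeting, because mistargeted protein may pellet too.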